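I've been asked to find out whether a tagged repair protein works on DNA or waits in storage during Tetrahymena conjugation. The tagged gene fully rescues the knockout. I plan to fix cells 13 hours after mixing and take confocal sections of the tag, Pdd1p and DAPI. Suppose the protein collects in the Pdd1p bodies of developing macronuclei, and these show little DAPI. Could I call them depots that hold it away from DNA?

The obvious objection is that the tag disables the protein, but full rescue answers that well enough. I'm less comfortable with "away from DNA", which rests on a single stain being faint in a specialized compartment. Brightness reflects both how much target is there and how readily it takes the label. If the second varies from place to place, a crowded compartment can pass for a vacant one.

My compartment has just this problem. Pdd1p bodies are dim with DAPI, yet an anti-DNA antibody stains them intensely, and FISH shows germline-limited DNA collecting in them. They probably concentrate DNA. I could end up saying that the protein is kept from its substrate when it is surrounded by it. Nobody knows why DAPI behaves this way, so I can't count on another dye doing better.

I'll make an antibody that recognizes double-stranded DNA regardless of sequence my main DNA label, with anti-Pdd1p from a different host. I'll outline bodies on Pdd1p alone, subtract background, and report body intensity over nucleoplasm intensity for both antibody and DAPI. I expect the first ratio above 1 and the second below. DNase should remove the antibody signal, RNase should spare it, and omitting the antibody should leave its channel dark. On parallel slides I'll hybridize a probe for a repeated eliminated element and then stain Pdd1p, to confirm that this DNA lies in the supposed depots.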